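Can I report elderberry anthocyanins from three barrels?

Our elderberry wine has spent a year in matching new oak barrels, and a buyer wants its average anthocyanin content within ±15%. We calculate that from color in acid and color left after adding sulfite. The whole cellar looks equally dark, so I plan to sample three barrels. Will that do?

Your three-barrel average could miss by far more than 15%. That subtraction leaves a small remainder in aged wine, so its between-barrel coefficient of variation (CV) can reach 30–50%, ten times that of color. These are tentative grape figures, so measure yours on separate barrels. Solve n = (t × CV/15)², using the 95% t value with n − 1 degrees of freedom. At 40%, you need thirty. Before sampling that many, try HPLC or the pH-differential assay on the same samples. They may give 3–10%, for unknown reasons, making five enough.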